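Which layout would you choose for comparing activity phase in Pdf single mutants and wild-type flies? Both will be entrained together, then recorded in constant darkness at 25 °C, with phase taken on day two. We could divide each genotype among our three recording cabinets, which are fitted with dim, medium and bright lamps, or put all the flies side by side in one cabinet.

Many Pdf mutants lose their rhythm over a long recording, but your day-two measurement comes early enough.

Using one cabinet resembles a riskier practice, that of judging a mutation at a single strength of stimulus. If the mutant alone responds to strength, the verdict depends on which was picked. Thus cry Pdf flies in constant light seem delayed when it is dim and advanced when it is bright, while cry controls scarcely move. Nobody knows why, and those comparisons need several intensities.

For that to happen, light must reach the flies during recording. Your lamps will be off, so three cabinets would supply the same darkness, adding only small differences in temperature and vibration.

Take the second layout. Interleave the genotypes in one cabinet, and compare their circular mean phases on day two.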